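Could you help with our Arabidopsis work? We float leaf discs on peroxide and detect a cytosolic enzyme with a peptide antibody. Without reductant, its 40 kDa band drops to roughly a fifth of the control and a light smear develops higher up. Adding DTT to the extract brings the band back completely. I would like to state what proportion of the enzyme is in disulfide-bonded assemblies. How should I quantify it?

Plan on one more experiment, because the missing four fifths may largely still be at 40 kDa, in an oxidized form your antibody cannot see. DTT in the extract would restore the band either way. Support for this effect is limited to one protein, but a diagonal gel will test yours.

First, infiltrate treated and control discs with N-ethylmaleimide before grinding. Resolve the extracts without reductant, with ladder mixed in.

Next, slice out each lane and only then reduce it. Try 500 mM DTT, 65 °C and 15 minutes, varying the concentration to confirm maximal recovery. Set the slice horizontally on a fresh gel, cover with reducing buffer, run and immunoblot.

Finally, read along the 40 kDa level on an unsaturated image. The spot on the ladder's diagonal was monomer all along, whereas spots beneath the former smear came from assemblies. Divide the assembly signal by the sum of both. Call that proportion approximate, as very large assemblies can be missed. Meanwhile, describe only a DTT-reversible loss of monomer immunoreactivity accompanied by larger species.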